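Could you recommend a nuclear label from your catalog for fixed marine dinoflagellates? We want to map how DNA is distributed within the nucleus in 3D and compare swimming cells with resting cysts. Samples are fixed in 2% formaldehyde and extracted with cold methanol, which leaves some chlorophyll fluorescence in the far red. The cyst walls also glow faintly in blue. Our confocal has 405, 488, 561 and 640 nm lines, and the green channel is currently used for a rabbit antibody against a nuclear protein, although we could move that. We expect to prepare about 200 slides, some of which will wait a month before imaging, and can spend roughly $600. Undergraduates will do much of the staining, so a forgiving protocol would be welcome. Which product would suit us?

I don't have a catalog of my own, but I would buy propidium iodide (PI), sold by Thermo Fisher, Sigma and others, together with DNase-free RNase A. PI excites well at 561 nm, avoids the blue cyst walls and lets your antibody stay in green. It also has little base preference, which helps when mapping DNA distribution. Both reagents and mountant should fit within $600, though check current prices.

I would start with this protocol:

- Treat with 100 µg/mL RNase A for 30 to 60 minutes at 37 °C. Students must not skip this, because PI also stains RNA.
- After immunostaining, apply 2 to 5 µg/mL PI for 30 minutes in the dark and rinse briefly. Buy a ready-made solution and use gloves, as it is a suspected mutagen.
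- Mount in a non-hardening, DAPI-free antifade with a spacer to preserve nuclear shape, then seal and store dark at 4 °C.
- Collect roughly 580 to 630 nm to exclude most chlorophyll emission, scanning separately from the green channel.

Before committing 200 slides, test both life stages alongside unstained controls. Cyst walls are the likeliest obstacle, since poor entry of dye or RNase could look like a biological difference. If staining is uneven, try longer incubations and a few freeze-thaw cycles. Reimage a pilot slide after a month, and give both stages similar storage times.

There are two good alternatives:

- SYTOX Orange uses the same laser and has narrower emission, so it is better if chlorophyll still leaks through.
- SYTOX Green is better if your species has orange autofluorescence from phycoerythrin, although you would have to move the antibody.

Keep the RNase step with either one.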